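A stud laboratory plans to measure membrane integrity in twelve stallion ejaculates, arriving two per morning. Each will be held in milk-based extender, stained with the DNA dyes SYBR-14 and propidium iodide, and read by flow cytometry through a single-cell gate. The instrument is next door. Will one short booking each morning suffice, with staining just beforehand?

Milk particles might be mistaken for sperm, but the DNA stains distinguish them.

A subtler issue is that the gate rejects material before a percentage is calculated, which distorts the result if the rejects are numerous and distinctive. In leaf extracts, for instance, discarding a medium-speed pellet loses most of the recoverable vesicle-associated pathogen protein. In capacitating medium, motile sperm clump and are rejected, lowering apparent integrity by about 20–30 points unless they are dyed, fixed and dispersed.

That bias requires agglutination, and these sperm are in milk-based extender, where they remain separate. Ordinary live staining is appropriate. Book one short session daily, stain each pair just before it, and report percent intact from the usual gate.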